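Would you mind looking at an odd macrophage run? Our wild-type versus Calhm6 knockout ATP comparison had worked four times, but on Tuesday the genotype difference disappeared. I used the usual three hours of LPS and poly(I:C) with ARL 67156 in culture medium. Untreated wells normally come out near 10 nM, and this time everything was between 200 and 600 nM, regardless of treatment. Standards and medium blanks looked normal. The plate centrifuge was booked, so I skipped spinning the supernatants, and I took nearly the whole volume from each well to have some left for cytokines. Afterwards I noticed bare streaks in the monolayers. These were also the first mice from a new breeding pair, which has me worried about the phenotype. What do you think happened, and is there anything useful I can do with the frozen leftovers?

You almost certainly scraped cells into the samples. Taking nearly all the medium brings the tip onto the monolayer, which explains the streaks, and skipping the spin left those cells in the assay. Cells contain millimolar ATP, so a small fraction damaged by the tip or lysed by the reagent would swamp your genotype difference. The new breeding pair wouldn't explain high ATP in untreated wild-type wells, so this run says nothing against the phenotype.

The leftovers can't rescue the ATP result, because freezing will have burst the carried-over cells and spinning now won't remove what they released. You could compare LDH with similarly frozen samples from a good run. A high value would support contamination, although LDH loses activity on freezing, so a low one wouldn't exclude it.

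They are probably still useful for cytokines. Thaw on ice, spin at about 10,000 g for five minutes, and measure TNF and IL-6, which will tell you whether both genotypes responded to stimulation. Be wary of IL-1β, because damaged LPS-treated cells release the precursor, which many ELISAs pick up.

For the repeat, take only the top half of the medium, with the tip against the wall. Spin at 300 to 500 g for five minutes at 4°C, transfer the upper portion and read it promptly. If the plate centrifuge is booked, use tubes in a microfuge. Set up separate wells for cytokines, and check the monolayers before and after sampling. To confirm the cause, harvest a few extra untreated wells Tuesday's way and read them spun and unspun. A drop after spinning indicates carried-over cells, while any remaining excess reflects rupture during collection.

Use cells from the same mice if you have any left. I'd only question the animals, starting with re-genotyping, if the baseline returns to about 10 nM and the difference is still missing.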